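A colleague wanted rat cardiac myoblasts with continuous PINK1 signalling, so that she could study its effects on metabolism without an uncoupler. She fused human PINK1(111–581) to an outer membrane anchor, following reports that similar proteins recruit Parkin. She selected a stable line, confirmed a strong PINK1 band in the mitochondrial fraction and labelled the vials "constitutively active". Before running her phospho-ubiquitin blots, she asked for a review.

The label is premature, because the work establishes only location and amount. Directly anchored PINK1 can be abundant yet yield no detectable phospho-ubiquitin or phospho-Parkin, with or without depolarization. The likely cause is that it never engages the TOM import complex. Parkin recruitment might be driven by high expression or amplified by feedback, so it is a poor guide to these blots.

She should first revise her prediction by route. The anchored protein will probably give little signal. Wild type and an HSP60 presequence fusion should activate, although only upon depolarization.

Next, she should sequence the junction to confirm that everything from Ile111 is present. Residues 111–135 form a predicted helix that rests against the C-terminal extension, and even a small trim can abolish activation while sparing expression.

She should then express her fusion, wild type, kinase-inactive D384A and HSP60–PINK1(111–581) at controlled levels in knockout myoblasts. The HSP60 construct separates the effect of the anchor from that of truncation. Each line gets vehicle or 10 µM CCCP, initially for three hours. OPA1 cleavage verifies depolarization, while PINK1 cleavage in untreated cells indicates import.

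Finally, she should quantify mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin, dividing each by a mitochondrial loading control and then by the depolarized wild-type value. Provided the controls respond, abundant uncleaved protein without phospho-ubiquitin fits the anchoring effect. Normal accumulation and phospho-Ser228 without phospho-ubiquitin would suggest faulty substrate recognition. Low accumulation with neither phosphorylation suggests a catalytic or helix interface defect. On blue native PAGE, interface defects deplete the roughly 700 kDa PINK1–TOM complex more than D384A does.

This forecast comes from one anchor in one cell background, and other groups' findings are mixed, so her rat cells need their own test. If a signal appears, she should titrate expression and compare phosphorylation with recruitment.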